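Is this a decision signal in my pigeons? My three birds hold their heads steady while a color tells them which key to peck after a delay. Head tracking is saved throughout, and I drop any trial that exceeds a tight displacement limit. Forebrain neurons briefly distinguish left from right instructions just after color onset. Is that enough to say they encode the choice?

Not yet. A bird can lean slightly toward the instructed key while staying within your limit, and neurons may reflect that movement. Take the retained trials, zero the tracking before color onset, and predict the instructed side from cue and delay motion using cross-validated linear discriminant analysis. Do this per bird, against shuffled labels. Then see whether the transient appears in birds whose motion decodes at chance. If so, your interpretation gains support, though tracking misses isometric neck tension. If it appears only alongside predictive motion, call it possibly movement-related.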